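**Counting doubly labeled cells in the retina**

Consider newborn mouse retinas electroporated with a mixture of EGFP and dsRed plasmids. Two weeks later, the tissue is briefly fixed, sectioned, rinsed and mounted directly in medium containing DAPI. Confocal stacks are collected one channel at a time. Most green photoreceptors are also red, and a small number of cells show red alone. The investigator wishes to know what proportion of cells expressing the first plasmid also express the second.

Images like these arise because electroporation delivers many plasmid copies to each permeabilized cell. A cell that takes up one component of a mixture usually takes up the other. Both proteins form their own chromophores and can remain fluorescent after brief fixation, so the cell emits in both channels.

How the colors were detected determines whether the overlap can be taken at face value. In immunostained tissue, some rabbit anti-RFP antibodies attach to EGFP as well as dsRed. Cells containing EGFP alone then acquire both colors, and an untested antibody must be checked against an EGFP-only specimen or native dsRed. These retinal sections, however, went straight from rinsing to mounting. They met no antibody, and their red signal is already native dsRed. Antibody cross-reaction cannot contribute, and the standard count is appropriate.

1. Choose fields within the electroporated patch by a consistent rule, without reference to their apparent overlap.
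2. Keep acquisition settings constant and avoid saturation, with the routine attention to channel separation that any two-color image requires.
3. Measure background in the same layer of neighboring unlabeled retina, and set a threshold for each channel.
4. Mark green cell bodies with the red channel hidden, using DAPI to distinguish adjacent cells.
5. Reveal the red channel and score each marked cell in individual optical sections. Photoreceptors are tightly packed, and a projection can superimpose two different cells.
6. Divide the number of double-positive cells by the number of green cells for each retina, then summarize across animals.

The resulting fraction is reported directly as detectable co-expression among EGFP-positive cells. As with any unamplified fluorescence, very faint cells may fall below threshold, so the methods should state how positivity was defined. The high overlap in this preparation supports the ordinary conclusion that most green photoreceptors received and expressed both plasmids.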